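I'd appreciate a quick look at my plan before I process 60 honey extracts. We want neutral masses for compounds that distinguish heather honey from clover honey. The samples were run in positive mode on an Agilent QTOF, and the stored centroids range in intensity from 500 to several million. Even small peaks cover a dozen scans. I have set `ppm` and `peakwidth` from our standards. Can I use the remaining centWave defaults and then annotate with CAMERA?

Yes, keep those defaults and annotate as planned. The default prefilter causes trouble when real adducts and fragments fail to reach intensity 100 in three scans, as often happens with centroided TripleTOF data. Protonated ions then appear alone, and CAMERA cannot derive their neutral masses.

Your stored intensities begin at 500, and your small peaks last a dozen scans, so they already satisfy `prefilter = c(3, 100)`. Switching it off would rescue none of them. Process the batch, make your routine check of the standards' annotations, and move on to comparing the honeys.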